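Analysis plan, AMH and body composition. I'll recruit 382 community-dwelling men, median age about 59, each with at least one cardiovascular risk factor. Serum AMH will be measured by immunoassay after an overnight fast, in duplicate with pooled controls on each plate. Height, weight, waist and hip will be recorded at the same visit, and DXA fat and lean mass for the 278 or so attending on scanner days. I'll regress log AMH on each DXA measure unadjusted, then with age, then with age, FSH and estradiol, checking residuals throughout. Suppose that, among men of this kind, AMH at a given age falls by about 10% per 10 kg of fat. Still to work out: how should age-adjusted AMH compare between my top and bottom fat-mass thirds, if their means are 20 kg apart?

A constant percentage fall is linear on the log scale, so the effect compounds. The slope for natural-log AMH is ln(0.90), or about −0.105 per 10 kg. Taking the 20 kg gap to hold after age adjustment, the difference is −0.211, which back-transforms to a ratio of geometric means of 0.81.

About 104 men, or 27%, will have no DXA. Could their absence distort that ratio? To shift the slope, being scanned would have to depend on AMH, or something linked to it, among men of the same age and fat mass. Here it depends on which day they attend, which has no evident connection to their AMH. Even if scanner days drew somewhat older or leaner men, both variables are in the model, so the slope would still be estimated fairly. The missing scans cost precision, widening intervals by roughly 17% compared with scanning everyone, but give me no reason to change the expected difference.

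Each third will contain about 93 men. If the residual standard deviation of log AMH is roughly 0.6, which is only a planning guess, the standard error of the difference between thirds will be about 0.09. An estimate of 0.81 would then have a 95% interval of roughly 0.68 to 0.96. Individual values will overlap widely, and the continuous regression should remain the main test because it uses all the scanned men. The comparison comes from the age-only model, since adding FSH and estradiol could remove part of the association with fat.

At the same age, geometric mean AMH should be about 19% lower in the top fat-mass third than in the bottom third.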